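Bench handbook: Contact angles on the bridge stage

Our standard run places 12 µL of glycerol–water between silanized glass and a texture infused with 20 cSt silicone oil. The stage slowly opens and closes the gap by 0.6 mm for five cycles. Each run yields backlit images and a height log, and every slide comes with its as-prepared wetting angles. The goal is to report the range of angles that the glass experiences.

Copying the as-prepared angles could miss about half the range, and calling the glass oil-lubricated could miss more. Oil crossing the bridge can leave a ridge that pins the contact line.

1. Cycle a sessile drop's volume on a spare slide, before and after oil contact. Widening indicates ridge pinning.
2. Estimate the oil's own angle on the glass. A finite angle means partial wetting, which permits a ridge.
3. Fit radius and angle at both plates in every frame. This is the key step, because the infused end should do almost all the sliding while the glass end changes angle.
4. Plot the glass angle against height and report the full loop. Expect a steady fall on opening and a rise on closing, with no plateaus to average.
5. Repeat with dyed oil, because silhouettes may not reveal the ridge.
6. Record which plate is uppermost. Infused plates on top give more force hysteresis, probably because gravity helps oil across.

The ridge has not been seen directly, and evidence covers one coating, so repeat the controls whenever materials change.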